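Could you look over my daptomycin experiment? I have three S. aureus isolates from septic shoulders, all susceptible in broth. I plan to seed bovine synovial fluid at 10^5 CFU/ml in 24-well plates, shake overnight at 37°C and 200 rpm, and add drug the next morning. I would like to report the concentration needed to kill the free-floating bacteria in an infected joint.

Dose two sets of plates, one when most cells sit in 5–30 µm aggregates with no visible clumps, and one when clumps can be seen. Expect these stages at approximately 6 and 9 hours. Both are realistic and may differ in susceptibility, whereas your overnight culture would probably test only large clumps.

Reports are mixed, and some setups clump within 1–2 hours, so check each isolate in your plates and fluid lot. Stain with SYTO 9 and measure widest spans by confocal microscopy from the first hour onward. If the microscopic set shows clumps, restart it with a shorter incubation.

At each stage, add an equal volume of double-strength daptomycin in synovial fluid, and count parallel wells. Match two comparison inocula to that load: broth, and synovial fluid dosed immediately.

Before every count, disperse with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C), confirming by Gram stain. After 24 hours of exposure, report the concentration that kills 99.9% of the load at dosing, separately for each size.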